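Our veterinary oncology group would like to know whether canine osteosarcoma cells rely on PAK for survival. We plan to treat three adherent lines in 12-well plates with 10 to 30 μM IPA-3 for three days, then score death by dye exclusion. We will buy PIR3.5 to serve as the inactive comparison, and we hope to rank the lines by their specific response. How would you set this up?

First find out whether each line tolerates PIR3.5. It is mild in most human leukemia lines, yet 20 μM for 48 hours can kill roughly 90% of HL-60 cells in suspension, far beyond IPA-3's roughly 30%. That toxicity is unexplained, and for adherent dog cells it is a risk to check.

Plate each line from one culture at a common density, and run DMSO, PIR3.5 and IPA-3 together at your doses for the full three days. Count floating and attached cells together.

If PIR3.5 resembles DMSO, you can use it, although PAK dependence needs further evidence. If it kills substantially, don't deduct that death or label IPA-3 off-target, as the two may have different side effects. Try another lot, then an unrelated PAK inhibitor and genetic depletion.

Before ranking, estimate exposure, which can differ between lines at equal doses. Harvest parallel wells after one hour and measure IPA-3 fluorescence by flow cytometry (405 nm excitation, 450 nm emission). Subtract the untreated mean and divide by cell volume.

Rank IPA-3 sensitivity against DMSO with exposure alongside, and keep PIR3.5 only for lines that it spares.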